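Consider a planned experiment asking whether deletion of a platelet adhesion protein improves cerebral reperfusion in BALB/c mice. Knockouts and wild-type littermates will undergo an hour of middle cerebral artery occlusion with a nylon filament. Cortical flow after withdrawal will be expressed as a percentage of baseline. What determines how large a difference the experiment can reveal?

Let C be the percentage of baseline that controls regain. Their deficit is 100 − C. If the deletion prevents a fraction f of that deficit, the groups differ by f × (100 − C).

In young male C57BL/6 mice under isoflurane, bare nylon gives a C near 85. Preventing half the deficit would gain only seven or eight points, easily lost in variation between animals. A collagen-coated filament gives a C near 33, so the same fraction would gain over thirty. Lowering C thus creates room for an effect, although it says nothing about f.

For BALB/c mice, C needs measuring. In a few wild types, verify occlusion below 20% and follow reflow for 60 minutes. If C is reliably low, with the carotid untied, no perforation and a stable probe, keep the filament.

If C is high, repeatedly dip heat-blunted 6-0 nylon in 1 mg/ml collagen and air-dry it, loading about 5 µg. Plan care around the roughly doubled infarcts seen in C57BL/6 mice. Pilot both filaments, and choose collagen if it lowers C reproducibly with acceptable survival.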